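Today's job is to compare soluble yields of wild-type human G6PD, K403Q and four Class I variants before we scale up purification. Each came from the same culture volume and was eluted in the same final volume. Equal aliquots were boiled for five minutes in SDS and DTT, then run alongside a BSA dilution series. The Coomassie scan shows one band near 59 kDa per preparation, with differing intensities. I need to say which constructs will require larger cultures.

I should use ordinary densitometry: subtract background, read each band against the BSA curve within its linear range, and grow more of the low yielders. Severe G6PD variants can mislead when loaded unboiled without SDS or reductant, because they persist as slow, dysfunctional dimer while healthy enzyme mostly dissociates. Reports of that behavior vary between labs, and I would check it against wild type before interpreting such a gel. These aliquots, however, were boiled in SDS and DTT, so the subunits are already separated. A darker band simply means more protein.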